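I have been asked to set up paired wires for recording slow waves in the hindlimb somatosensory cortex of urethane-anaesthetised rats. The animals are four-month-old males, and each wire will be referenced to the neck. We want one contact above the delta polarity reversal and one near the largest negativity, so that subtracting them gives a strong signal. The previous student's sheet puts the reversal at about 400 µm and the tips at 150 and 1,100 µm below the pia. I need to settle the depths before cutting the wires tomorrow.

Is there any reason to distrust the sheet? There would be if these were pups. At postnatal days 14–16, the layers are already about as thick as an adult's, but middle-layer synaptic currents are immature and a layer VI generator dominates. Delta waves then reverse gradually at about 750–900 µm, in layers IV–V, and are most negative in layer VI. Adult depths would mislead me there, and scaling them down would be worse.

My rats are four months old, so their middle-layer sinks have long since developed. The area and anaesthetic also match the conditions for which the adult landmarks hold. I can expect an abrupt reversal near 400 µm, in layers II–III, with the largest negativity in layer V.

I will therefore use the sheet as written. I will zero at the pia, set the tips at 150 and 1,100 µm, and keep the neck reference. As usual, I will glance at the first traces for opposite signs and mark the tips at the end. The wires can be cut tomorrow.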